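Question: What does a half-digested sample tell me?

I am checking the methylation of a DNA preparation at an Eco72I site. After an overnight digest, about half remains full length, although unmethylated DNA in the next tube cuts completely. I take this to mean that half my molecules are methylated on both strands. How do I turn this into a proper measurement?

Best answer: Your gel fits that reading, but it also fits a sample in which every molecule is methylated on just one strand. Eco72I cuts hemimethylated sites partway, even though the methyl group adjoins the cleaved bond. Neither the supplier's sensitivity chart nor your calculated enzyme excess predicts how far, so you need a calibration.

1. Make four duplexes from synthetic oligonucleotides: one with no methylation, one methylated on top, one on the bottom and one on both strands. Prepare a set for every flanking context in your target.

2. Try 1.8 units per pmol of duplex at 37 °C for 16 hours. You need complete digestion without methylation and almost none with both strands methylated. If your DNA has several sites, keep track of units per site.

3. Quantify the cut fraction, h, for the hemimethylated duplexes. This is the step that matters most. Expect something like 0.5 for either strand, but the evidence for that number is slim. Short products resolve on 20% polyacrylamide with 8 M urea. That gel shows nicked strands as cut, so run a native gel too if you need to count double-strand breaks.

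4. Repeat your sample digest under those same conditions. For one site, the cut fraction is approximately C = N + hH, with N unmethylated and H hemimethylated. Incomplete methylation lies between C and C/h. If C and h are both 0.5, anywhere from half to all of your DNA is incompletely methylated. Your interpretation is the best case.

5. Treat another aliquot with MspJI, which requires methylation. It should cut your sample and leave the unmethylated control alone. That verifies methylation without proving that both strands have it.

Finally, h = 0.5 does not mean that the enzyme works at half speed, because the unmethylated reaction has already finished by the time you look. Measure h again whenever you change conditions, substrate or enzyme, even to another enzyme that recognizes the same site.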